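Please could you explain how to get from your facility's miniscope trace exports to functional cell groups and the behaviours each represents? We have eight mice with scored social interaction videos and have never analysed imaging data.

I'd align the traces to your behaviour scores, test each cell against each behaviour, and group cells by those results. That is easier to interpret than starting with clustering. Take one mouse all the way through first, in Python or MATLAB.

Ask the facility whether the exports are raw fluorescence, ΔF/F or deconvolved activity, and get the frame timestamps and cell outlines. Confirm that motion and background correction were done, then discard duplicates and cells with odd shapes or no clear transients. Align the video using timestamps or sync pulses, since dropped frames cause drift. Z-score each trace, average into 100 to 200 ms bins, and plot a few beneath the behaviour labels to check everything looks sensible.

For each behaviour with roughly ten or more bouts, calculate each cell's area under the ROC curve, which measures how well its activity separates that behaviour from other times. Compare this with 1,000 random circular shifts of the trace, which preserve calcium's slow time course, and control the false discovery rate. Label cells as excited, inhibited or unresponsive, allowing several behaviours per cell. Heat maps from about five seconds before to five seconds after bout onset make a good visual check.

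Social behaviours overlap with movement and each other, so follow up with ridge regression including all behaviours and running speed, with predictors smoothed to match the calcium decay. Test on held-out blocks of time. If removing a behaviour worsens prediction, the cell carries information about it beyond the rest.

If you want groups defined by the data, run k-means on those regression weights and keep only clusters that recur across data halves and mice, as there may simply be a continuum. To ask whether the whole population distinguishes behaviours, use a linear classifier instead.

Report proportions per mouse, treating your sample size as eight, and register cells with a tool such as CellReg before comparing them across days.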